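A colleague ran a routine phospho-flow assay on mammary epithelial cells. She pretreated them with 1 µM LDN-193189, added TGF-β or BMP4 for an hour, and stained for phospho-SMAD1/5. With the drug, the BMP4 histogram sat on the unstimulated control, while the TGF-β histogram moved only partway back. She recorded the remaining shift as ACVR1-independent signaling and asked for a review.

That conclusion does not follow. Whatever the detector, a BMP-blocking dose of LDN-193189 leaves some TGF-β-induced phospho-SMAD1/5. One unproven explanation is that inhibited ACVR1 still holds the substrate within reach of TGFBR1. She should repeat the run with 0.125–0.25 µM SB-431542 added to the LDN-193189, staining parallel tubes for phospho-SMAD2. The right dose is the lowest that brings median phospho-SMAD1/5 fluorescence to baseline while leaving phospho-SMAD2 nearly unchanged. The customary 10 µM would flatten both signals.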